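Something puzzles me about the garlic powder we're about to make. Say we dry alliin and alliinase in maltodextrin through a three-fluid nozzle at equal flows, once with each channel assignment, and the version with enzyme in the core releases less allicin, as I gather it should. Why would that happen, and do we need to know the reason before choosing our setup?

That version is short of usable alliin, so it releases over a fifth less allicin and stays low even with fresh enzyme.

Where the alliin goes is unsettled. It probably reacts during drying and the allicin is lost. The small molecule may diffuse into a wet, enzyme-rich core, whereas bulky enzyme fed outside may remain at the fast-drying surface. Outer-fed alliin could also disappear without any enzyme reaction.

Your choice is the same either way. Send alliin inside and a tenth its mass of alliinase outside, both at 2.5 mL/min.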